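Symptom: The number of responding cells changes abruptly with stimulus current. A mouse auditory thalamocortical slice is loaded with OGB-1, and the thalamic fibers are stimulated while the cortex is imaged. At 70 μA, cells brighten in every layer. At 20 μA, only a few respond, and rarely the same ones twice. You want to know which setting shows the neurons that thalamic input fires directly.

Cause: Probably neither does. Strong stimulation evokes UP states, recurrent bursts whose spikes calcium imaging cannot separate from direct ones. These bursts often need less current than short-latency spiking, so turning the stimulator down also loses your targets.

Remedy: Keep the input strong and suppress the network.

1. Image over the largest early layer 4 field potential, and monitor layer 5 for sustained multiunit firing.
2. In normal ACSF, find a current at which four pulses at 40 Hz reliably evoke UP states.
3. Wash in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate).
4. At that current, confirm that UP states vanish and the early field potential is unchanged. If they persist, reduce the current and retest both solutions.
5. Average at least nine burst-free trials in high divalents. Count cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms.
6. Confirm recovery on washout.

Cautions: High divalents can hide responders by raising spike threshold, and monosynaptic drive needs confirmation by patching. Evidence for the threshold ordering is thin, so check it with an intensity series.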